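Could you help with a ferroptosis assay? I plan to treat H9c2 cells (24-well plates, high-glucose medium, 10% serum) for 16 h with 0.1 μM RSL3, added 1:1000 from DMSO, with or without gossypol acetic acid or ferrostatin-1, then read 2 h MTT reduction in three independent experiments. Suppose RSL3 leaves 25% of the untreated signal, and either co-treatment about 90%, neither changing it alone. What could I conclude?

I'd start with whether the lost signal represents ferroptosis. RSL3 inhibits GPX4, 0.1 μM is a reasonable dose for sensitive cells, and ferrostatin-1 restores the signal from 25% to 90%. Unrelated toxicity would have to be almost completely reversed by a lipid radical trap to mislead me, which is unlikely. The 0.1% DMSO is also far too little to explain the loss.

Next I wonder whether gossypol could fake a rescue, since it is a redox-active polyphenol and MTT measures reducing activity. It would have to supply about 65% of the untreated signal, either by reducing MTT directly or by making the surviving cells work more than three times as hard. Either should show up with gossypol alone, and that signal is unchanged. Gossypol could in principle be toxic by just enough to hide its own chemical signal, but that requires an unlikely coincidence. A glance at the wells before adding MTT should show the preserved monolayer.

I would conclude that RSL3 causes a ferrostatin-sensitive loss of viability consistent with ferroptosis, and that gossypol acetic acid prevents most of it, about 87% of the lost signal, comparable to ferrostatin-1 at the concentrations tested. That does not establish equal potency or say how gossypol works, since radical trapping, iron chelation and effects on cellular defences could all give this result. A dose response and C11-BODIPY measurement of lipid oxidation would be sensible next steps, but the protection finding stands.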